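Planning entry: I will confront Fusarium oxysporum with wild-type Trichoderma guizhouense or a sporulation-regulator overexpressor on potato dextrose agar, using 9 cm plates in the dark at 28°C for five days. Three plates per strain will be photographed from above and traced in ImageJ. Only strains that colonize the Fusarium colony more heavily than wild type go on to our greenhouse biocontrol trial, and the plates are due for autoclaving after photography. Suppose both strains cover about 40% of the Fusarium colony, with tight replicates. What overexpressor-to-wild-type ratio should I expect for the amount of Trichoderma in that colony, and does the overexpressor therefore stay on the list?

An overhead tracing records how far visible Trichoderma has spread across the Fusarium colony. The greenhouse criterion concerns how heavily that colony is colonized. Converting 40% against 40% into a ratio of one requires both strains to contain the same amount of fungus per unit of covered area, and nothing in this design establishes that.

The manipulation makes that assumption especially doubtful. A sporulation regulator can alter conidial density, branching and aerial growth without moving the advancing front. A thin film and a thick sporulating mat can have identical outlines, while hyphae within the Fusarium mycelium are invisible from above. Colour would not rescue the measurement, since greenness reflects conidial maturation as well as quantity. If the regulator promotes sporulation, more material per area is plausible, although diversion from hyphal growth could offset it.

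The other features concern me less. Medium, darkness and temperature are shared, so they permit a fair comparison. At 40% coverage the assay has not reached its ceiling. Three tight replicates are adequate to show similar spread, but more photographs would only sharpen the estimate of the wrong quantity.

The irreversible step is autoclaving, which destroys the material that could answer the question. Plate counts would heavily favour a prolific sporulator. Trichoderma-specific qPCR on the whole Fusarium colony also counts spores, but captures embedded hyphae too, making it a reasonable measure of total colonization.

Keep the overexpressor on the list provisionally. I am confident that equal coverage cannot supply the ratio, and assuming 1:1 risks discarding a heavier colonizer, though its advantage is unproven. Before autoclaving, excise the entire Fusarium colony from each plate and measure Trichoderma genome copies per colony by species-specific qPCR. Advance the strain only if it exceeds wild type.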